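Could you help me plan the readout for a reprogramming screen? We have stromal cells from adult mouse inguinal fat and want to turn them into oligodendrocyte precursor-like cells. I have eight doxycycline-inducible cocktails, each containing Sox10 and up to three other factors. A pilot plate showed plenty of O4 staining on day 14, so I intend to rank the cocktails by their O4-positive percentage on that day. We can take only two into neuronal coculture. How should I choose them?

O4 staining like yours can arise from Sox10 itself. In rat adipose stromal cells, Sox10 alone drives O4 and proliferation in flat, vacuolated cells that have not fully converted. Your ranking could therefore reward incomplete cocktails while missing good ones, whose first converted cells may take three to four weeks to appear.

Your best candidate readout is myelin-associated glycoprotein (MAG) combined with cell shape. In rat cultures MAG starts out absent and appears unusually early in conversion, whereas MBP, MOG, CNPase and O1 are detectable before treatment. This comes from one laboratory, so establish the markers and timing afresh for mouse.

1. Include vector-only and Sox10-only wells in the screening medium. Discard any ranking marker that is widespread in either, even MAG.
2. Keep the cells on doxycycline in serum-free medium with EGF, bFGF and PDGF-AA.
3. Fix parallel plates near weeks four and six with 4% paraformaldehyde for ten minutes. Keep a spare in case mouse cells are slower.
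4. Stain MAG and nuclei, permeabilizing if your antibody needs it. Stain O4 in unpermeabilized sibling wells as support.
5. Set the MAG cutoff from vector-only wells, and image entire wells to catch sparse colonies.
6. Call a cell converted only if it has MAG, a small soma and branched processes. Rank by 100 × converted cells / intact nuclei, against Sox10 alone.
7. Report colony counts and the Sox10-positive fraction too, because selective growth affects percentages.

For the leading cocktails, test endogenous Olig2 with untranslated-region primers, and look for connexins 29 and 47. Schwann cells also make MAG, so check myelin protein zero and periaxin. Then look for ensheathment of multiple axons in coculture, and withdraw doxycycline for two weeks to see whether the phenotype holds.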